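An engineer feeding bacteria on water-filter carbon would assume that a flask trial predicts the best food for a column. In closed flasks, complete broth beats sucrose because minerals run short. In flowing columns sucrose wins, probably because the water keeps delivering nitrogen and phosphorus. A result obtained during a shortage need not survive its relief.

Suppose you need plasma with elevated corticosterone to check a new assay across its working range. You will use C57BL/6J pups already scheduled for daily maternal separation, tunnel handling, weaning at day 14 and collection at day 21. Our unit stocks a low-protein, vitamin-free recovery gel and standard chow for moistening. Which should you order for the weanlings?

These options look like interchangeable soft foods, but they differ in completeness, and a missing nutrient can produce much of what is attributed to a procedure. The gel corresponds to the closed flask, and chow to the replenished column. Here, unusually, you want the effect that accompanies the shortage. Choosing chow could leave you without any high samples.

Gel alone lowers weight and raises day 21 corticosterone, plausibly through malnutrition. Chow leaves both near control values, so you cannot count on even a reduced rise.

Spiked plasma usually suffices for a range check, but if you need hormone raised within the animal, order gel, provided your ethical approval covers it. Supply one cup for up to four pups, or two for larger litters, replaced every two to three days. Pilot the formulation, agree on humane endpoints for failure to grow, and record any rescue chow. Label the samples as combined separation and nutritional stress.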